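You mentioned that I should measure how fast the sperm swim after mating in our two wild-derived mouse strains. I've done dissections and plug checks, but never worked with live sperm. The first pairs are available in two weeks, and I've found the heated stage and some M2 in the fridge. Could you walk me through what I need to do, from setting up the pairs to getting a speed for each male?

You'll recover sperm from the female's uterus soon after mating, film them and track their heads. Practise this week on cauda epididymal sperm from a spare male, and check that the M2 is in date and contains BSA (about 4 mg/ml).

Unlike cauda sperm, fresh ejaculated sperm tend to stick to glass by their heads despite BSA, distorting speeds. Dip warm slides and coverslips in molten 0.5 to 1% agarose in water, drain and dry. The coating needs checking, so test a fresh ejaculate from a spare mating on coated and plain glass, aiming for about 10% or fewer stuck, with tails beating normally.

House males singly for a week, then add an oestrous female at lights off. Watch under red light or check for plugs every 30 minutes, since morning checks leave sperm of unknown age. Wild-derived mice jump, so open cages inside a deep tub.

Warm the medium, slides and stage to 37°C. Cull the female at a fixed time, say 30 minutes after finding the plug, and snip both uterine horns into 0.5 ml M2. Allow ten minutes for dispersal, then dilute with wide-bore tips until tracks rarely cross. Support a coverslip on double-sided tape, coated faces inward, to make a chamber about 100 µm deep. Rehydrate with M2, drain and load.

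Using 10× phase contrast, promptly record ten fields for two seconds each at 60 fps or more, and photograph a stage micrometer. Enter the scale and frame interval in Fiji, then use TrackMate to follow 100 to 200 free-swimming sperm. Average their mean track speeds to get each male's curvilinear velocity in µm/s. Report his attached fraction too, since strains might differ in stickiness.

Alternate strains and keep settings identical. Female strain can affect speed, so ideally test both. If pairs won't mate, cauda sperm still allow a strain comparison, though without the female's influence.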